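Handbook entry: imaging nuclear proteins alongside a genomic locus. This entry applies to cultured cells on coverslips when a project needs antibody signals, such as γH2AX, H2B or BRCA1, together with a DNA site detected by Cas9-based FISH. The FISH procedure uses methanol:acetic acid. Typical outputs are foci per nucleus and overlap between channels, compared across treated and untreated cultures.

Foci appear where antibodies find protein that fixation has left behind. Acid extracts histones, so using it first removes most γH2AX signal, even while faint 53BP1 foci remain. Completed staining, however, survives acid.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C and wash in PBS. This retains histones.
2. Block in 1% BSA. Apply primary antibody overnight at 4°C and fluorescent secondary for one hour at room temperature. Both must precede any acid.
3. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, then wash three times in PBS. Omit formaldehyde, which is unnecessary and probably obstructs Cas9.
4. Perform nickase binding, helicase unwinding and hybridization at 37°C. Heat denaturation is untested.
5. Set thresholds on fully processed samples and compare within one protocol. Counts carry over, but contrast and measured colocalization can fall.
6. Validate each antibody, because evidence is limited and labs report mixed results. Across a damage series, compare methanol alone, acid first and acid last. Acid last should match methanol alone, including after FISH.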